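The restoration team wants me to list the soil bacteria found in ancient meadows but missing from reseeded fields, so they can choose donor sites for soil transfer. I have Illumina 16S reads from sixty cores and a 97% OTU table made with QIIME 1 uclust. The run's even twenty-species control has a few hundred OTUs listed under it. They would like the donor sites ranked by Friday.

That ranking will depend heavily on rare taxa. If I raised the abundance cutoff until the control showed twenty, its abundant members would survive while the meadow specialists could vanish. I'll start by dropping OTUs below 0.005% of total reads, inspect each core's losses at neighbouring cutoffs, and go lower if credible, locally abundant OTUs disappear. If the control remains several-fold too rich, I'll check for chimeras and contamination and rebuild with UPARSE, mothur or a denoiser, which usually leave far fewer artefacts than uclust. Then I'll rank the sites and see whether the order holds across cutoffs.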